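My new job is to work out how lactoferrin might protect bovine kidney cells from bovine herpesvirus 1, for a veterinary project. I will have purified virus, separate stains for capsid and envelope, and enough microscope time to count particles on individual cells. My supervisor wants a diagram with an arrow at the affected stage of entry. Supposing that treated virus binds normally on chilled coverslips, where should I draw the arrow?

Ordinarily I would take normal cold binding as clearing attachment, but that could put my arrow too late. Fibroblasts keep about half as much cytomegalovirus at 37°C when it is treated with PDGFR-alpha-Fc, while binding on ice appears intact, though that cold evidence is slight and not matched. Nobody has established this for my system, so I need the direct comparison.

I will give one stock two hours with lactoferrin, buffer or an inactive protein. Equal doses go onto cells for 20 minutes at 37°C, or for 20 or 90 minutes on ice, before washing and fixing. Extra warm coverslips get another 100 minutes in medium with the same treatment. I will count every particle per cell, then score the share of capsids lacking envelope as a separate measure of penetration.

If counts are down straight away, even only in the warm, I will mark attachment. If they fall only during the chase, I will mark loss after binding. A smaller envelope-free share earns its own arrow at penetration, and that arrow stands alone only if all the counts hold.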